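In a three-colour keypress Stroop task, adjusting for whether each word required the same response at its last occurrence removes the proportion congruency effect from participants' first blocks. Results differ between labs, so check this in your own data. The effect is the larger cost of word-colour conflict in mostly congruent blocks (word and ink agree on two-thirds of trials) than in mostly incongruent ones (one-third). Adjusting for previous-trial congruency removes only about half, and adjusting for immediate repeats also leaves some. The remainder can be mistaken for evidence of sustained control or cumulative learning.

Matching responses are faster and unevenly distributed. With k colours, congruent proportion p and random trial order, the match probability is p on congruent trials and (1 − p)/(k − 1) on incongruent trials. Here, that gap is one half in mostly congruent blocks and zero in the others, so a 40 ms matching benefit alone produces a 20 ms effect. The benefit may arise because the word retrieves its latest response, or simply from seeing the same word-colour pair again.

1. Before excluding trials, find each word's last occurrence within participant and block, however far back. Code `match` as +0.5 if it required the current response and −0.5 otherwise.
2. Drop first appearances and trials with an error on the current trial, previous trial or last occurrence.
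3. If block order changes the effect and was counterbalanced, one workable option is to analyse only first blocks, which halves the data.
4. On the same trials, fit a multilevel model of response times with `congruency * block_type`, with and without `match`.
5. Add previous-trial response repetition and estimate `match` separately at lags of 1, 2, and 3 or more trials. Immediate repeats could inflate a pooled adjustment.

If the interaction still falls to near zero with a narrow confidence interval, report that recent word history can account for it, without claiming a mechanism. If part remains, report that part, and use separate diagnostic words with equal congruency proportions across blocks to distinguish control from learned word-colour pairings. If little changes, report both models and keep the unadjusted estimate.

How much matching explains isn't established for larger word sets, longer training, item-specific proportions, or contingency-learning, flanker, Simon and vocal tasks. Run the same check there.

Leaving out `match` is right if you want only the size of the block difference, if words never recur, or if you analyse diagnostic words whose match rates and lags are confirmed equal across blocks. Otherwise, fit the match model before attributing the effect to control or learning.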